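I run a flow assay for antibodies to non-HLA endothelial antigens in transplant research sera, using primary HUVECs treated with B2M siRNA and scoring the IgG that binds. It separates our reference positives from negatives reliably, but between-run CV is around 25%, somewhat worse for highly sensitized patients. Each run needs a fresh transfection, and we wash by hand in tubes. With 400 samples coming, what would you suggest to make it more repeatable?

My best bet is variable knockdown. Residual HLA class I will differ with each transfection and bind anti-HLA antibodies, which fits the poorer precision in sensitized patients. I would replace the siRNA with a CRISPR B2M knockout and bank enough cells for the whole study.

Electroporate Cas9 ribonucleoprotein into early-passage HUVECs, ideally blood group O, sort the W6/32-negative cells about a week later, then expand and freeze single-run vials at one passage. Resting HUVECs lack class II, but knock out CIITA too if you use interferon gamma. If expansion is limiting, an immortalized endothelial line works, though its antigens may differ. Either way, recheck your reference sera.

To confirm the cause first, stain three independent transfections with W6/32 and a few sensitized sera. If IgG binding tracks residual class I, you have your answer. Poor agreement between replicate tubes points instead to washing. If editing isn't practical, freeze one large, verified siRNA batch.

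For 400 samples, I would also move to 96-well V-bottom plates with multichannel washes, and fix the confluence, detachment time, cell number and secondary antibody lot. Run duplicates with a viability dye, normalize to an aliquoted positive pool on every plate, and include negative and anti-HLA-only controls. Keep each patient's serial samples on the same plate.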